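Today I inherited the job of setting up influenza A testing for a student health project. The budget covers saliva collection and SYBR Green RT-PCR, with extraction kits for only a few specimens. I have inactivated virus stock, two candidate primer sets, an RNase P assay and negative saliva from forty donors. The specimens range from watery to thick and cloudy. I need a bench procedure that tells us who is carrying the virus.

My instinct is to homogenize such uneven material right before sampling it. But nothing gets purified here, so whatever I stir up goes into the well. Those particles probably inhibit the reaction, and the apparent loss can exceed a hundredfold. Keeping them out of the tip is my priority.

I will heat the saliva at 95 °C for 30 minutes, cool it closed, add an equal volume of 2× TBE-Tween and mix for the last time. Then it stands upright at room temperature for at least five minutes. I will take 5 µL from the top layer into 15 µL of master mix, without remixing between wells. If I stir the sediment, I wait again. A quick spin would need its own validation.

Will this carry over to influenza? The evidence is narrow, coming from spiked SARS-CoV-2 samples, and other labs' experience is mixed, so I must find out. First I will set a cutoff from my own standard curve and detection limit. I will try both primer sets in saliva, since success on purified RNA guarantees little. Next I will spike each donor's saliva before heating, at about a million genome copies per mL, keeping donors separate so that pooling cannot hide difficult ones. Each gets mixed and settled replicates. I will compare the fraction detected and the delay, which is observed Ct minus expected Ct. At full efficiency the apparent loss is 2^delay, so five cycles would mean 32-fold.

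I should still expect misses. A settled specimen can give normal RNase P and no viral signal, and its appearance won't warn me. To question a negative, I will spike a separate aliquot. Further dilution and extra heating are unreliable rescues, so I will save the extraction kits for failed spikes and for negative students who still seem infected, or ask for a swab.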